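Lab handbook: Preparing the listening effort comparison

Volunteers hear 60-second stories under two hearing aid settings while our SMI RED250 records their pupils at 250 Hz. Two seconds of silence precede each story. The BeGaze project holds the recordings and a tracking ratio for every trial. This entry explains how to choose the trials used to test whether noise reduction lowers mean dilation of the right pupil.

Selecting by tracking ratio alone admits trials whose mean dilation rests on long interpolated stretches. SMI does not deduct blinks and apparently allows them any length, so a dropout labeled as a blink costs nothing. A story scoring 98% can lack over a third of its right-eye data.

1. Export raw timestamps, diameters and event labels. Judge the right eye, since the eyes can fail separately.
2. Before interpolation hides the gaps, count positive diameters without blink labels. Divide by 250 for measured seconds, then by 60 for coverage.
3. Reject stories with a blink over 5,000 ms, because real blinks last a few hundred milliseconds. Review coverage too, as short gaps accumulate.
4. Require 200 valid baseline samples and no baseline blink over 500 ms, because every corrected value depends on the baseline.
5. Trim 100 ms around each blink on both sides to remove edge artifacts, finish cleaning, and recount usable seconds.
6. Report exclusions by rule and median and minimum measured and usable seconds. Compare settings, since unequal loss could mimic an effect.

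These cutoffs rest on limited evidence, so adjust them to our blink and coverage distributions.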